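A dissolving microneedle patch is meant to leave a store of drug in the skin. Tips made mostly of poorly soluble drug manage this within a day in rats, but can need days in minipigs, perhaps for lack of water. Removed after one day, the patch takes the dose with it.

Enzymes that burst bacteria are ranked by how they clear a cloudy suspension. Some altered versions do little for an hour and then clear it rapidly. A run just long enough for the normal enzyme records them as inactive.

The mechanisms differ, but each observation ends before the slower subject has shown what it can do.

**Worked case**

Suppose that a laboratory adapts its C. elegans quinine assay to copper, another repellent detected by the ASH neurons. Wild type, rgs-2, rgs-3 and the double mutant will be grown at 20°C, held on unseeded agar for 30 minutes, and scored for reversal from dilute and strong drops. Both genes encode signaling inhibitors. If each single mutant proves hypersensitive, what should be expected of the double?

The holding period corresponds to the wear time or run length, and the strain missing two inhibitors is the likeliest to overrun it. Although greater sensitivity seems the natural prediction, the double might score below wild type, inviting a false claim that the mutations cancel.

With quinine, these mutants first look defective and later hypersensitive, and genotype sets the changeover: 30 minutes off food for singles, 45–60 for the double. Excess signaling probably blocks neuronal output until hunger reduces it. Thus an early reading, which merely understates a patch or enzyme, can here reverse the conclusion.

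Whether copper behaves alike has to be checked. Test separate animals of every genotype at 10, 30, 45 and 60 minutes, with buffer and both doses, using at least 40 per condition across three days. Subtract the wild-type fraction at each time. A merely delayed double mutant should recover its response to the strong dose and overtake wild type at the dilute one. If it is still gaining at 60 minutes, continue.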